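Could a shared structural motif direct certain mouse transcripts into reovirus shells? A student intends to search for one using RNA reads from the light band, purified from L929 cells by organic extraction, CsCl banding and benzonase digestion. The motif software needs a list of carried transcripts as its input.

Most people would submit the most abundant transcripts. Yet capsid-free material from uninfected L929 cells also yields host reads after this purification. For each transcript, therefore, band RNA = background + any cargo, and a large sum cannot reveal which term is large.

Estimate the background by sequencing the same gradient position from equally many uninfected cells, processed identically. Then calculate enrichment = band counts per million ÷ mock counts per million. Because these are proportions, unselective capture can go unseen. Give the software transcripts enriched at least eightfold with adjusted p < 0.01.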